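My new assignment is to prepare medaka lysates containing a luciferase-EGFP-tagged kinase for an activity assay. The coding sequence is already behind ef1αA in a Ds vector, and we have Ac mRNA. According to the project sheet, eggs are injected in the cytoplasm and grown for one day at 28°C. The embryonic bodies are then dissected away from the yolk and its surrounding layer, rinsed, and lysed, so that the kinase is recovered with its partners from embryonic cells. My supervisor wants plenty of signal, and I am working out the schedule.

Medaka, ef1αA and a one-day lysate together make me wonder about moving the needle to the yolk. When the entire egg goes into the tube, that move can more than triple the activity from this kind of plasmid. Protein produced outside the embryo is harvested along with everything else, so it hardly matters that injected material crosses poorly into the embryo.

Here, though, only the rinsed bodies go into the tube. Anything made in the yolk or the layer around it gets discarded, and we want the kinase from embryonic cells anyway. Yolk injection would cost me survivors and leave little enzyme in the part I keep. I will follow the sheet.

First, I will mix the plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL and hold it on ice. I won't chase signal by doubling the DNA, since that risks killing eggs for no extra expression.

Second, I will collect freshly fertilized eggs, seat them in wells, and rotate each until its single cell faces the needle. I will inject our usual small volume into the cytoplasm and leave some siblings uninjected.

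Third, I will incubate them at 28°C, remove dead eggs, and select normal embryos with fluorescence in the body at one day.

Fourth, I will remove the chorions, dissect and rinse the bodies, and pool equal numbers per tube in cold buffer. The uninjected siblings will get identical handling, because embryos have kinases of their own.

Finally, I will homogenize, clear the lysates, and measure kinase activity per unit of total protein against those controls. A luciferase reading from each tube will tell me whether the fusion was recovered. If the signal is weak, I will pool more bodies in the same volume.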